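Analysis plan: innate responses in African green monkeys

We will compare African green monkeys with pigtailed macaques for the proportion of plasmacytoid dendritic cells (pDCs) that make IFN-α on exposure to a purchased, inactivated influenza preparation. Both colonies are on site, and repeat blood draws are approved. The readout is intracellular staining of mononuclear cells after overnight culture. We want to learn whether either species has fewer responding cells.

The time of brefeldin A addition will be settled before any species comparison. Staining detects only cytokine still inside a cell, so waiting 8 hours to block secretion could make a species with a short response appear unresponsive. Our provisional time is 2 hours. That choice rests on limited evidence from other monkeys and inactivated SIV, so it requires a pilot.

1. All blood will be processed immediately, with matched, recorded handling times. A wait of a few hours may depress responses unequally, although this is poorly documented.
2. Cells at 4 million/mL will receive 1 ng/mL IL-3 for 30 minutes before stimulation. The starting virus dose will be 3 µg/mL. Controls will be medium, a matched virus-free preparation and 10 µM CL097.
3. Pilot cultures without brefeldin A will supply RNA at 2, 4, 8 and 18 hours. Fold induction will equal reference-normalized IFN-α expression in stimulated cells divided by that in unstimulated cells.
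4. Parallel cultures from the same draw will receive 10 µg/mL brefeldin A at 2, 4 or 8 hours. We will adopt, for both species, a time that captures the briefest response. Slow induction could justify a later block. Times before 2 hours are unvalidated and will not be used.
5. At 18 hours, we will determine the IFN-α-positive percentage of live, lineage-negative, HLA-DR-positive, CD11c-negative, CD123-positive cells. Background of 2% or more, or a failed CL097 control, will prompt a review of the run.
6. Species will be compared using one value per animal, with every animal plotted. Strong early mRNA with weak staining will trigger a timing check before any claim of defective signaling.

We will present magnitude and duration as separate outcomes, drawing on the RNA series, because an overnight percentage depends on both.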